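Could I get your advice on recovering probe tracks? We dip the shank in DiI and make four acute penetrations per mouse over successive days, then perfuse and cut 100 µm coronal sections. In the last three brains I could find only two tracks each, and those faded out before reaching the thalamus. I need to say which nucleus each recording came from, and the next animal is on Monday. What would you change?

Most likely the dye is wiping off in superficial tissue or washing out during processing. Switch to fixable CM-DiI, about 1 mg/ml in isopropanol or ethanol. Before every penetration, clean the shank and dip its full length five to ten times, drying between dips. If you only have ordinary DiI by Monday, avoid detergents and alcohols, mount in aqueous medium and image promptly.

Tracks may also be leaving the section plane or overlapping. Keep every section in order, use longer exposures at depth, and alternate DiI with DiD, spacing entries at least 300 µm apart.

Log coordinates, angles and depths, then register to the Allen atlas. You can extrapolate a faded track and anchor it with landmarks such as hippocampal ripples and the onset of thalamic firing, marking border assignments as uncertain.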